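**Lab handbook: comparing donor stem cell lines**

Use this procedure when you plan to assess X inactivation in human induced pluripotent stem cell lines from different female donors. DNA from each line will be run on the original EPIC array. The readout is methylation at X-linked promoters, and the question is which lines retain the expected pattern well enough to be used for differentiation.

1. **Identify the pipeline's polymorphic-probe list and record its SNP reference.** Donors differ genetically, and a variant at a probe can look like altered methylation. Lists vary widely in how many X probes they flag, most likely because they draw on databases of different ages.

2. **Merge that list with the EPIC manifest by probe ID and count by chromosome.** This is the essential check, because the share of probes excluded across the array does not reliably predict losses on the X. Zero X entries means coverage is missing. Watch for files inherited from 450K scripts, as the Chen 2013 polymorphic list includes neither sex chromosome.

3. **Judge the count together with the reference.** A recent annotation flags about 170–250 EPIC X probes at minor allele frequencies above 1%. Two lists of similar size need not name the same probes. This benchmark has not been established for EPIC v2 or references beyond dbSNP147, so make your own chromosome counts when moving to either.

4. **Do not reject a list over its Y count.** Even up-to-date lists contain fewer than ten Y probes, so a low number there says little about quality.

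5. **Apply the cross-reactive filter to the whole array.** The standard cross-reactive lists include both sex chromosomes and need no special handling.

6. **Consider UMtools for large donor panels or ancestries poorly represented in SNP databases.** It looks for genetic artifacts in your own fluorescence intensities, which is useful because even a recent list can miss your donors' variants.

7. **Settle the list before scoring any line.** Retain it if the reference is recent and the X count is near the benchmark. If the reference is old, or the count is zero or only a few dozen, replace or supplement it with Zhou 2017 and repeat step 2.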